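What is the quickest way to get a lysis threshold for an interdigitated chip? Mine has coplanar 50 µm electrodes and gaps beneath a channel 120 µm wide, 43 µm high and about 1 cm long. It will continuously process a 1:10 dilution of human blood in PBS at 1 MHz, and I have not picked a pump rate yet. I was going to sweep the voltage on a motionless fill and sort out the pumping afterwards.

Set the pump going first, and find voltage and speed together. Begin with 20 Vpp at about 2 mm/s. At your width, expect that voltage to clear cells only up to a few millimetres per second. Going faster takes more voltage.

A motionless fill may show no threshold even in a functioning chip, as red cells can sit unharmed on the middles of the electrodes. Support for this is slim. You can check by comparing 20 seconds stopped with 20 seconds flowing, using fresh sample at equal voltage and starting temperature.

For each point on your map, run 10 seconds without power and verify that cells come out. Then power up while recording the widened inlet and outlet in one view at 30 frames per second. Count a pass if, within about 20 seconds, cells keep arriving but stop leaving. Cut the power, see them reappear, and allow cooling. Watch a calibrated outlet sensor, because an uncooled chip can hit a cell-rupturing 55 °C within a minute.

Trapping can also empty the outlet, so confirm your best pair by haemoglobin release before adopting it.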